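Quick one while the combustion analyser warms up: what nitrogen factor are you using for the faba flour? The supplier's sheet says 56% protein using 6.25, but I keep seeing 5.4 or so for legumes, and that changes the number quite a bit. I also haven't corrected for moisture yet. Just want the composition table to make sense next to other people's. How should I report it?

I'd use 6.25 for the main table, since most papers and suppliers do, and give the measured nitrogen alongside so anyone can convert it. Label it "crude protein (N × 6.25), dry basis" and state that it was measured by Dumas combustion.

The 5.4 factor is closer to the true protein content, because legume proteins are relatively rich in nitrogen and combustion also counts non-protein nitrogen. Your supplier's 56% corresponds to 8.96% nitrogen, which gives 48.4% using 5.4. I'd put that estimate in a footnote, and use it as the main value only if actual protein content matters, such as in an amino acid balance.

For moisture, dry triplicate portions of about 2 g at 105 °C to constant weight, ideally weighing them out today alongside the combustion samples. Divide each as-is result by one minus the moisture fraction. At 8% moisture, for example, 56% becomes 60.9%. Check whether the supplier's figure is already on a dry basis so you don't correct it twice, and list moisture separately in the table.

Also, 56% is high for ordinary faba flour, which is nearer 30%. Yours is probably an air-classified concentrate, so check the sheet and compare it with other people's concentrates.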